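The contents of a compartment are a poor guide to activity when material can move elsewhere.

A metabolite that mimics a drug, for example, may decline inside drug-treated cells, possibly through export into a volume of medium too large for easy detection. Anyone shortlisting only cellular increases would discard it.

Likewise, mouse abdominal macrophages with little of the fat transporter CD36 on their chilled surfaces can absorb more fat than brighter neighbours. They may keep a reserve inside. Each measurement leaves out a second location.

**Exercise.**

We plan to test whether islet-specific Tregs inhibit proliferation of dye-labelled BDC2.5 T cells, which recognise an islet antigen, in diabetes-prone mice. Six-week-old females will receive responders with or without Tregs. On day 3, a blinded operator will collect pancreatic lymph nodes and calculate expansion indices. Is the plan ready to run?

**Solution.** The plan inspects one open compartment once, so a change in distribution could be mistaken for a change in output. The node matches the cell extract or stained surface, while spleen and pancreas match the medium or hidden reserve. If control responders leave sooner after dividing, their index will be too low, and effective Tregs could be rejected.

Evidence from one infection model suggests that specific Tregs retain divided responders as well as inhibiting division, giving higher node counts and more dye dilution on day 3. Revise the plan to check for this in diabetes. Use a responder-only pilot to position consecutive harvests, initially days 3 to 5, with three to five mice per group each day. Assess suppression by reading absolute counts and dye profiles across pancreatic node, spleen and pancreas.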